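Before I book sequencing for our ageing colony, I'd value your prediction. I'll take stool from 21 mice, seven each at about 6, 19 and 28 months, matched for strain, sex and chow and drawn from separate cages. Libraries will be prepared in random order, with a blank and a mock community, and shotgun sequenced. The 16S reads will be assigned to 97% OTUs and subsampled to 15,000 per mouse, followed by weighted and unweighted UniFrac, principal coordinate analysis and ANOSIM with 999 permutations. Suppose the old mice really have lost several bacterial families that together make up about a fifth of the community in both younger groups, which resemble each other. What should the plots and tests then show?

Let's start with what differs between the old mice and the others besides the missing families. Strain, sex and chow are matched, cages are independent, and library order is random, so we have no obvious technical factor following age. Extraction and 16S copy-number biases won't cancel perfectly when different organisms are present, so a fifth of the cells may not be a fifth of the reads. However, the bias would have to be severe to hide several families. At 15,000 reads we expect roughly 3,000 from them in each younger mouse. We just need enough sequencing to reach that depth, roughly 10 to 20 million reads per mouse.

Could the separation be peculiar to UniFrac? That would be a concern for a subtle change among close relatives or very rare taxa. Here we lose whole branches, which unweighted UniFrac detects, and substantial abundance, which weighted UniFrac detects. Bray-Curtis or Jaccard should see the same loss. The metric will affect how clean the separation looks, with sporadic rare OTUs adding noise to the unweighted version and swings in dominant families adding noise to the weighted one, but it would not be creating the difference.

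We should therefore see the 28-month mice separate from an overlapping cloud of 6- and 19-month mice on both plots, probably along the first axis. ANOSIM should be significant for both metrics, possibly at 0.001, the minimum with 999 permutations. Because two groups are alike, the overall R should reach only about 0.67 even if the old mice separate perfectly. Pairwise tests should give higher R values for old against either younger group, and a non-significant R near zero between the younger two.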